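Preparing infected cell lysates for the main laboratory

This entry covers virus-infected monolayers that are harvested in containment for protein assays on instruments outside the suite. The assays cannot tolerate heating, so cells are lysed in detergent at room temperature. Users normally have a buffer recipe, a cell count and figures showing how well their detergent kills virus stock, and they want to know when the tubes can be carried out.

Release lysates only after testing the treatment on infected cells. Neither harshness nor activity against free virus predicts success. Hantavirus-infected cells can stay infectious after 30 minutes in unheated 1% SDS.

1. For hantaviruses, try 0.5% NP-40 for 30 minutes, which can leave nothing detectable. Evidence is limited, and other viruses may differ.
2. Treat at least three infected cultures with your complete buffer. Use the most cells and least liquid you will ever use, so the worst case is covered.
3. Perform two rounds of dilution and 100-kDa ultrafiltration, because leftover detergent harms the test cells.
4. Process saline-treated infected cells identically, and spike a little virus into processed uninfected lysate. Both must yield virus, showing that survivors could be recovered and grow.
5. Culture the retained material on fresh cells for at least 7–9 days, preferably passaging further, to amplify rare survivors.
6. Test supernatants by immunostained plaque assay, since infection may be invisible.
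7. Reject the treatment if any replicate is positive. Otherwise, seek biosafety approval.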